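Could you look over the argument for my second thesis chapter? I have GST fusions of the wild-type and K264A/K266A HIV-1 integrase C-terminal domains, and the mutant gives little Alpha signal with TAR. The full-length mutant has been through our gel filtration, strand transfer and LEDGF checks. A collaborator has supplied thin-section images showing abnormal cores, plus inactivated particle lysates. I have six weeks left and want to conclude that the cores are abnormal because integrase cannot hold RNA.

Spend those weeks on INI1/SMARCB1. Its Rpt1 domain needs the lysines you replaced, and none of your checks reports on that interaction.

First, purify His-SUMO-INI1(183–304), avoiding the poorly binding 183–265 fragment. Run it beside biotinylated TAR in your Alpha assay, at subsaturating concentrations chosen from wild-type titrations. Stay near 100 mM NaCl, because high salt preferentially weakens RNA binding. Include W235F, which keeps both interactions, and W235E, which loses both.

For each partner, calculate (mutant − background)/(wild type − background). You can call your mutant RNA-selective only if its INI1 value stays near wild type, judged against W235F and replicate scatter. I expect the two values to fall together.

Next, check that each partner competes with the other for the wild-type domain. Do a full-length pull-down too, since the evidence for INI1 loss in K264A/K266A comes only from the isolated domain. Then blot equal particle amounts for INI1.

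If both interactions are impaired, keep the images and conclude that this surface matters for maturation, leaving open which partner is responsible.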